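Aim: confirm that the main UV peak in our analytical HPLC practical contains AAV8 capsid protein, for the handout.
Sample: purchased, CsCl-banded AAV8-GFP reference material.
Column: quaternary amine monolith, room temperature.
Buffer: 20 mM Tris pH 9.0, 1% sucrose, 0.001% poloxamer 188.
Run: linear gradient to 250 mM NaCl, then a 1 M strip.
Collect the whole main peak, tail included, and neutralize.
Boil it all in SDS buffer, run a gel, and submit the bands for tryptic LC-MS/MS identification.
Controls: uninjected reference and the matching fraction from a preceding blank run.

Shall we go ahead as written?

Ultraviolet absorbance records material leaving the column without identifying it, since both protein and nucleic acid absorb. Tryptic LC-MS/MS records peptide masses and fragments that can be matched to sequences. The handout's claim follows if those peptides belong to AAV8 capsid protein and came from the injected material eluting within the main peak.

The sequence assignment is straightforward. VP1, VP2 and VP3 share much of their sequence, but distinguishing them is unnecessary. Some peptides are also shared between serotypes, yet the sample is purchased AAV8 reference material, and the uninjected portion provides a direct comparison of bands and peptides.

The origin of the protein is the step that could otherwise be taken on trust. Capsid left on the column from earlier use could give a convincing identification, but the matching fraction from the preceding blank tests for that. Collecting the tail could combine empty, full or partly resolved particles, which would matter for a claim about purity or genome content. The stated claim is only that the peak contains capsid protein. With CsCl-banded material, there is also little reason to expect an unrelated substance to dominate the trace while capsid appears only in its tail.

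Handling does not break the connection. Exposure to pH 9 at room temperature might affect infectivity, but identification requires only that the sequence survive, and the sample will be boiled in SDS anyway. Poloxamer, sucrose and salt can interfere with mass spectrometry, but electrophoresis and routine washing of the bands largely remove them. Using the entire fraction favors detection, and no later assay needs intact particles. Any material retained until the 1 M strip would affect recovery without changing what the main peak contains.

The measurement matches the modest claim, and the existing controls cover the credible alternative. Go ahead as written.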